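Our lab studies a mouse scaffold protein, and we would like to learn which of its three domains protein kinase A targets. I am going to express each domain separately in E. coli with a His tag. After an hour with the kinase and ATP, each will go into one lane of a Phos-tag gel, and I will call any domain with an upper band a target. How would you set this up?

Give each domain a measured starting state. Proteins without kinase domains can be phosphorylated by the time they are purified from E. coli, as happens with a fragment of the plant channel KAT1. If any of your mouse domains shares that behaviour, a single endpoint lane could make it look like a target when protein kinase A never touched it.

Before the assay, incubate each domain with and without alkaline phosphatase. Compare the pairs on a Phos-tag gel, using an ordinary gel to confirm equal loading. Leave alone any domain that runs as one band in the same place in both lanes.

For a domain whose upper band yields to the lower one, treat the preparation with alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, for 6 hours at 37 °C. Then get rid of the phosphatase, which would counteract your kinase. Ni-NTA repurification and dialysis will serve.

Run time-zero, no-kinase and complete reactions for all three. If treatment leaves some phosphate, the first two lanes will expose it. Call a domain a target only when its shifted fraction rises above both controls.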